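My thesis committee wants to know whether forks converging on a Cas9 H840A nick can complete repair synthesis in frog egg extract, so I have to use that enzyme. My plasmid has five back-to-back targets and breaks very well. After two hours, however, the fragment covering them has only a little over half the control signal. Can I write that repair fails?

Not yet. Stacked targets can themselves suppress completion, possibly because Cas9 stays bound. Repeat with one target, a nuclease-dead control and about six replicates, as collapse will be weak and variable. From early linear (L) and circular (C) monomers, calculate the collapsed fraction, f = 2L/(L + C). Normalize your fragment to a control fragment and the nuclease-dead reaction, then test whether it exceeds 1 − f/2, adjusted for replication efficiency. If it doesn't, try enzyme-free nicks protected by Tet repressor as a positive control before concluding anything.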